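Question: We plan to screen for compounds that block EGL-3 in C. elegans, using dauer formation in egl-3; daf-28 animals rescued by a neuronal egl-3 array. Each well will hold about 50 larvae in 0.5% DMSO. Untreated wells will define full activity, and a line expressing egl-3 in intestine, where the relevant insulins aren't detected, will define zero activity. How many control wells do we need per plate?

Best answer: That depends on the gap between your controls, and your zero is an active protein placed somewhere you expect it to be useless. Anything that passes through the secretory pathway may get out and meet its targets elsewhere, so separate sites of expression don't guarantee separation in the animal.

EGL-3 takes that route. If your intestinal line is rescued, both controls will make few dauers. The assay window could shrink to nothing or even reverse, and you might abandon a workable screen. More wells won't repair that.

Worm convertases can sometimes rescue from tissues that don't detectably make their substrates. For insulin-dependent dauer formation, intestinal EGL-3 can do as well as neuronal EGL-3 or better, though cleavage outside cells is only inferred. The evidence is thin, and labs differ for unknown reasons. Oxidant survival, for example, is restored from particular neurons and not from intestine.

Run a pilot with neuronal, intestinal and muscle lines, each beside its non-transgenic siblings, and include daf-28 alone. Calculate rescue as (M − T)/(M − B), using the dauer frequencies of the double mutant (M), transgenic animals (T) and daf-28 background (B). If you later want to say where the enzyme is normally needed, use tissue-specific removal and single-copy rescue. For the screen itself, let non-transgenic siblings define zero activity, and choose the number of wells from the pilot's scatter and the gap between those siblings and the neuronal line.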